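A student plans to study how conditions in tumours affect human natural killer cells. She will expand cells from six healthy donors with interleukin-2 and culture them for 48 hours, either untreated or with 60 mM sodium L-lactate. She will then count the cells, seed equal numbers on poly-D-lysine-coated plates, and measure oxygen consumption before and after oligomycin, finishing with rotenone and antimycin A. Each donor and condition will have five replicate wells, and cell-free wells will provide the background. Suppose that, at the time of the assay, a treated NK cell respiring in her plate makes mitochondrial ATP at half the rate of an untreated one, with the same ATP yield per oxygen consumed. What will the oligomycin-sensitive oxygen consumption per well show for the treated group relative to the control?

Let's write the signal as the number of respiring cells in the well, times mitochondrial ATP production per cell, divided by ATP yield per oxygen. Subtracting the rate after oligomycin removes proton leak and non-mitochondrial consumption, to a good approximation. We are told that the second term halves and the yield is unchanged, so only cell number is left to examine.

Could 60 mM sodium lactate kill enough cells that we mistake death for suppression? It adds roughly 120 mOsm, so some loss is plausible, although the sodium salt doesn't impose the acid load of lactic acid. However, she counts after treatment and then seeds equal numbers, so slower growth and cells that have disintegrated drop out of the comparison. Only dead cells counted as live, or dying after seeding, can bias us, and ordinary dye-exclusion counting removes most of the former.

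Let's size what remains. If, for illustration, 80% of seeded treated cells were respiring against 90% of controls, we would get 0.5 × 80/90, or about 0.44. To read a quarter, we would need the respiring fraction to be half that of the control, which is unlikely to go unnoticed at counting. Unequal attachment would act similarly, but poly-D-lysine holds cells by charge, and we have little reason to expect a large difference.

So we expect the treated wells to show about half the control's oligomycin-sensitive oxygen consumption, with equal numbers of viable cells seeded. Total oxygen consumption needn't halve, because it includes the components we subtracted.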